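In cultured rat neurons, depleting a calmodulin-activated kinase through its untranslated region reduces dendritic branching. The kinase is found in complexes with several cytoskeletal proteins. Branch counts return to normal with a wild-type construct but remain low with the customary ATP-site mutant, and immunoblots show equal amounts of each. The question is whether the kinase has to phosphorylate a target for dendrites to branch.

Let C mean that a construct catalyzes, and B that it retains the necessary shape and binding. If branching needs catalysis, rescue = C and B. Otherwise, rescue = B.

Wild type has both properties and rescues under either model. The ATP-site mutant lacks C, but its B is unknown, because blots measure amount. If it also lacks B, both models predict failure. The models disagree only for a construct that keeps B while losing C.

The design must therefore maximize the chance of obtaining that construct. Neighboring active-site substitutions may lose B together, so change the domain and mechanism. Small changes tend to spare B, so substitute one calmodulin-contacting residue. Also delete the catalytic domain while leaving the interaction region whole. Express all variants equally in depleted neurons, assay their activity, and compare it with branch counts.

One inactive rescuer contradicts the first model, provided C is truly absent. Check for residual phosphorylation, and seek confirmation with the fragment in knockout neurons. Failure throughout favors the first model without proving it, since every variant might have lost B.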